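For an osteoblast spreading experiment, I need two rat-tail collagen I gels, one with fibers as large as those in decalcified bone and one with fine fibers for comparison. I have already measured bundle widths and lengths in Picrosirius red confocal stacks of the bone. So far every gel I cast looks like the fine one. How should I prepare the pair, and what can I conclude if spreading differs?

Make the coarse gel at 37 °C with 8 kDa polyethylene glycol (PEG) as a crowder, at 100% fractional volume occupancy. This drives collagen into longer, thicker bundles than you should expect from the familiar 4 °C gelation. Do not substitute whichever PEG is on the shelf. With occupancy fixed, fiber length and width decline as the polymer gets larger, possibly because the solution becomes more viscous, and they are smallest without crowding.

Dissolve the PEG in PBS at about 400 mg/mL, trying a somewhat weaker and stronger stock too, since occupancy is only estimated. Combine it 1:1 with collagen at 2.25 mg/mL and pH 7.5. After an hour in the incubator, remove soluble PEG with two changes of PBS. For the fine partner, use 400 Da PEG at matched osmotic pressure, as it crowds very little.

These trends have had little independent testing. Verify both gels by confocal reflectance, analyzing them and your bone stacks with the same ridge detection. Expect the bundled gel to be severalfold stiffer and check by atomic force microscopy. A spreading difference could reflect mechanics as well as fiber size.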